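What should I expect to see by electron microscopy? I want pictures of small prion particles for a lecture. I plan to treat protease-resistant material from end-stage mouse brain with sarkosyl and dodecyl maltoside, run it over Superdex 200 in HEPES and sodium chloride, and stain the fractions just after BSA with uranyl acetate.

Best answer: People often worry about uranyl stain precipitating with phosphate, but your HEPES buffer avoids that. Notice instead that you're choosing particles by exit time while removing what keeps them from sticking. Anything held up by a column's surface comes out among much smaller things.

Here, prions probably cling to the resin until the sample's own micelles come past and lift them off, near BSA. So you may well see large particles, and wrongly blame clumping on the grid. End-stage material is mostly multimers of hundreds of kilodaltons or more, whereas small oligomers can predominate early in infection.

Not every lab sees this, so check before writing captions. Light scattering won't settle it, because the micelles can swamp the signal. Put both the load and your chosen fraction on sucrose velocity gradients with monomer and size standards, matching sample density to the top layer and including a gradient with detergent. Call the particles small only if they stay near the top. Otherwise, caption them with their elution volume and sedimentation bound.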